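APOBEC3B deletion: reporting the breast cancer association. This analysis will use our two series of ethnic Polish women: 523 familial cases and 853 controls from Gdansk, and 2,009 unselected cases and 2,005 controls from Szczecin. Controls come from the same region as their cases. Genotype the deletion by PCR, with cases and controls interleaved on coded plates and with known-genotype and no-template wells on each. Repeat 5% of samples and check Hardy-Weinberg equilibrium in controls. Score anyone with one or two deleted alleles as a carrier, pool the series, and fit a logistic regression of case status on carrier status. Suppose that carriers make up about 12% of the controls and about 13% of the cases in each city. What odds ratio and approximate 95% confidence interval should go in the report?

If this estimate turned out wrong despite clean genotyping checks, I would look first at the pooling, which none of those checks examines. Cases make up 38% of the Gdansk series and 50% of the Szczecin series, so city is associated with case status. To confound the result, though, city must also be associated with carrying the deletion. Your controls are about 12% carriers in both places, so that condition is not met. Even a difference of two percentage points would move the pooled odds ratio by only about 2%. Familial cases could show a stronger effect than unselected ones, but your figures show no sign of that either.

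The other candidate is allele dropout that differs between case and control DNA, since repeats could reproduce the error and Hardy-Weinberg testing in controls would miss a problem confined to cases. However, hiding a true odds ratio of 1.3 would require losing about one in seven case carriers while sparing controls. Nothing you describe suggests that, and interleaving protects against plate effects.

You have about 329 carriers and 2,203 non-carriers among 2,532 cases, against 343 and 2,515 among 2,858 controls. The odds ratio is (329 × 2,515)/(2,203 × 343), or about 1.10. The standard error of its logarithm, the square root of the summed reciprocals of those four counts, is about 0.083.

Report an odds ratio of about 1.10 with a 95% confidence interval of approximately 0.93 to 1.29 (p about 0.27), using the exact counts for the final figures. Adjusting for city will give essentially the same answer. The data show no significant association, remain compatible with a small increase in risk, and argue against an odds ratio much above 1.3.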